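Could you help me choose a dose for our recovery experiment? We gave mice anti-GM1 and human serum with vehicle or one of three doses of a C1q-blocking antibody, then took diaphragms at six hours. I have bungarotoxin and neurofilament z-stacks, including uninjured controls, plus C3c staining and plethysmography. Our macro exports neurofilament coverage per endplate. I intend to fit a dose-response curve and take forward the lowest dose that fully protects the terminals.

Rescore the images before fitting anything. At six hours after anti-GM1, neurofilament may lie in stained pieces over the endplate. Your macro credits those pieces as preserved axon, which could flatten the curve and make an inadequate dose look sufficient.

1. Compare a few vehicle and uninjured stacks, then fix reference examples. Evidence for this pattern is limited, so see whether your tissue shows it.
2. Code the files and pick at least 100 endplates per mouse from bungarotoxin alone.
3. Call continuous branches normal, disconnected pieces fragmented, and background-level staining absent. Verify gaps across optical slices. A fragmented terminal is injured even if it covers the whole endplate.
4. Compute 100 × normal / all scored terminals for each mouse, and fit that against dose. Show the other two categories alongside it.
5. Confirm that uninjured mice score overwhelmingly normal, a second blinded reader agrees, and anti-GM1 binding is comparable across doses.

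Take forward the lowest dose that approaches the uninjured percentage, provided C3c and breathing support that choice.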